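# In subtractive hybridization, a long first step can leave no library unless PEG is raised for the second

In suppression subtractive hybridization of embryonic stem cell cDNA, a first hybridization longer than about 18 hours leaves no amplifiable library if polyethylene glycol (PEG) stays at 5%. With PEG raised to 15% for the second hybridization, libraries amplify even after 45 hours, and longer first steps improve enrichment. So if you lengthen the first step alone, expecting a smaller but cleaner library, you risk getting nothing.

The method enriches cDNAs that are more abundant in one sample, the tester, than in another, the driver. Two tester portions carrying different adapters are annealed separately with excess driver, then pooled and annealed further. Only hybrids carrying both adapters amplify efficiently.

The likely reason for the failure is that a long first step leaves too few single strands to form these hybrids. PEG crowds DNA and speeds annealing, which would let scarce strands pair. Alternatively, prolonged heat may damage template, with PEG compensating by improving yield. The advice is the same either way.

Raise PEG to 15% when you pool the samples, without denaturing again. This improves enrichment of a transcript absent from the driver more than tenfold, although shared transcripts persist at low levels. Conditions that work for stem cell cDNA are a 35-fold driver excess, 45 hours in 5% PEG and then 24 hours in 15%. Calculate the addition from your actual pooled volume. By arithmetic, 10 µl at 5% needs 2.5 µl of 55% stock.

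A similar protocol yields libraries from mouse fibroblasts. Each 10 ng tester portion is denatured with 600 ng of driver in 5 µl containing 6% PEG, annealed at 68 °C for 45 hours, then pooled and given extra PEG for another 24 hours.

The 18-hour limit applies to the stem cell setup. It isn't established where it falls with other inputs or buffers, or whether adding fresh driver changes it. For substantially different material or protocols, split the pooled sample and raise PEG in only one half, keeping volumes equal. Process both identically, then compare yield and enrichment of a known tester-specific transcript.

In the stem cell setup, constant 5% PEG is workable if you keep the first step under about 18 hours and accept weaker enrichment. By default, plan on a long first hybridization and raise PEG to 15% for the second.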